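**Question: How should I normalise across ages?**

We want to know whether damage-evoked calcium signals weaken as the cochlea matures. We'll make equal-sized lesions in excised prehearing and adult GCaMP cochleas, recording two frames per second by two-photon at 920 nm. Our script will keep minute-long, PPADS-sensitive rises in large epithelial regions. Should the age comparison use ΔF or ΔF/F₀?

**Best answer**

Both formulas assume that the whole increase comes from your label. When the specimen contributes to the same channel, its share gets attributed to the target, and that share can differ between samples. Plant physiologists meet this in frozen leaves, where photosystem II emission runs under the photosystem I band and inflates estimates of energy transfer.

Your second contributor is the epithelium, which can brighten after damage with no indicator present, probably because shrinking cells alter its optics. This is more common before hearing onset, so an optical difference could masquerade as a developmental decline in calcium signalling.

Your script won't reject it, because it too lasts about a minute and is reduced by PPADS. You need indicator-negative littermates at each age, several per group because the signal comes and goes. Ablate them identically, at the same turn, depth, power and gain. Take F₀ from the 30 seconds before ablation and report both measures, but rely on ΔF between genotypes, since dim baselines inflate ratios. Then compare ages using responses that follow GCaMP-expressing cells and clearly exceed the negative tissue of the same age.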